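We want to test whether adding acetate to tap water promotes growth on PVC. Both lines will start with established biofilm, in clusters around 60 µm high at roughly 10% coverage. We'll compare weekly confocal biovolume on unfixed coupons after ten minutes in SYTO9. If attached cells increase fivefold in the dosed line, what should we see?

Your signal depends on a molecule working its way into packed material, and buried targets often escape such treatment. Protein purifiers find that an enzyme applied to intact bacteria can leave wall-bound contaminants behind, probably because parts of the wall are inaccessible.

Here, new cells inside clusters may stay dark, probably because little dye gets there. You could see almost no increase and wrongly clear acetate. Even low, scattered drinking-water biofilms can hide fivefold growth within stained shells.

Before interpreting either curve, check vertical sections of the largest clusters each week for empty centres. Reserve part of each coupon, recover its cells by three minutes of sonication plus scraping, and measure counts and intracellular ATP per area. If the centres are dark, compare the lines on those values.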